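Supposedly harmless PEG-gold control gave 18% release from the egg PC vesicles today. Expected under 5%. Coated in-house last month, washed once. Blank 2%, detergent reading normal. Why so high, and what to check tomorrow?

My best bet is something left over from coating, because one wash rarely removes everything. PEG itself is usually benign at low concentrations, but residual reagent, its impurities or solvent can cause leakage. If the gold started out in CTAB, that is the prime suspect.

Next is a sparse or deteriorated coating, since thiol anchors can oxidise during storage and leave gold exposed. Less likely is osmotic shock from adding a large volume of particles in water. Your blank and detergent readings suggest that the vesicles themselves are fine.

Tomorrow, I'd work in this order:

1. Spin down an aliquot and keep the colourless supernatant. For particles too small to pellet, use a centrifugal filter, rinsed first to remove its preservative.
2. Wash those particles three more times and resuspend them in assay buffer. Match their plasmon absorbance to the original, so that losing gold doesn't look like a cure.
3. Run the original stock, supernatant, washed particles and an equal volume of fresh storage medium in triplicate alongside your blank. Give each its own detergent reading.
4. Meanwhile, compare the stock's UV-vis spectrum in water and after 30 minutes in assay buffer, adding DLS if available. A red shift, broadening or size increase points to poor coverage.

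If the supernatant causes leakage and the washed particles don't, it is soluble material, and three or four washes should become routine. If the washed particles still cause leakage and aggregate in buffer, coat fresh gold overnight with fresh methoxy-PEG-thiol, offering about 5 to 10 chains per square nanometre. If fresh storage medium causes leakage, exchange the particles into assay buffer. If the 18% doesn't repeat, suspect detergent carryover in today's cuvette or well.

Should clean, stable particles still release dye, check that the PEG wasn't amine-terminated, then run a dose series against a fresh or commercial methoxy-PEG batch before using yours as a negative control.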